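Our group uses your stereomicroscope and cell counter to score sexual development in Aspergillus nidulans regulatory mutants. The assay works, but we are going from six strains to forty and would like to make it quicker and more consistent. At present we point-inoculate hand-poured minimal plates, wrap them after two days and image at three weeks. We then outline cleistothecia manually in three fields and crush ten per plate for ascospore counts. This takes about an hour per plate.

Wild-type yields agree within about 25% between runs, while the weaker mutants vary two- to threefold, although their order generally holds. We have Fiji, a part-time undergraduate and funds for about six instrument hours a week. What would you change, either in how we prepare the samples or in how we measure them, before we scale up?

I would standardize plate volume first, since weak mutants can be sensitive to agar depth and aeration, and automate the outlining.

1. Dispense 35 mL per plate, inoculate equal conidial numbers, wrap identically and incubate in darkness.
2. Run three independent replicates in randomized batches, each including wild type and one weak reference mutant.
3. Use instrument time only for acquisition, with fixed lighting and field positions, including the colony margin. At ten minutes each, 120 plates take under four weeks.
4. Batch-process in Fiji with thresholding, watershed and Analyze Particles, or Labkit if conidia obscure the edges.
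5. Have your undergraduate crush ten randomly chosen cleistothecia together in a fixed volume and count in duplicate.

Pilot this on your six strains against manual scores. If weak mutants still vary, reserve extra replicates for them. Retest nearly barren strains on deep, unwrapped complete medium (40 to 45 mL per 9 cm dish), since occasional mutants, such as hmbB deletions, seem to need milder air restriction.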